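A fly geneticist naturally assumes that a gene is essential if RNA interference and somatic CRISPR both leave adults immobile. Yet inherited null mutants can be healthy. Many insults sicken flies, so the agreement possibly reflects two artifacts. Tests with one fallible readout can be wrong together.

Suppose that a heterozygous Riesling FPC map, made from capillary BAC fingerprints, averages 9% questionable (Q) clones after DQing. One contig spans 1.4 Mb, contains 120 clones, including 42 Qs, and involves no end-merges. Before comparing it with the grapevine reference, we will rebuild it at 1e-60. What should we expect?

The rebuild asks the original question again, and whatever misled the first answer can mislead the second. Band sharing, like sickness in flies, has several sources: true overlap, but possibly also repeats. Expect the contig to hold together even if chimeric, lending false confidence to a wrong join.

The useful clue is its Q fraction, 42/120 or 35%. Above roughly 20%, this can signal a chimera from the initial build that survived DQing. Results differ between laboratories, so check some random low-Q contigs alongside it. Align repeat-masked end sequences from along each contig to the reference, and split only on that evidence: at least two clones on each of two chromosomes, or distant clusters on one.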